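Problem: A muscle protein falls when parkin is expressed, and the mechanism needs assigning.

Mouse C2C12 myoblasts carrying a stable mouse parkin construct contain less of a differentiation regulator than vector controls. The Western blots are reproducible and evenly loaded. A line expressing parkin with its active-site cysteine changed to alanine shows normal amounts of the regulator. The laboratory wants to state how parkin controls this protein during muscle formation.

Likely causes: Parkin may promote degradation of the regulator, repress its gene, or do both. The alanine mutant does not decide among these. Active-site mutations can also impair repression, directly or through altered turnover of transcription factors, so an entirely transcriptional effect can pass for degradation.

Remedy: Leave the cysteine alone and change where parkin resides.

1. Build a line expressing wild-type parkin with an N-terminal nuclear export signal (NES). Grow it beside the empty-vector (EV) and wild-type (WT) lines, and harvest at the same stage.

2. Image and fractionate the cells. Divide nuclear parkin by the sum of nuclear and cytoplasmic parkin. Look for a clear reduction, allowing for some residual nuclear signal.

3. Blot for parkin and bring WT expression down to that of the fusion, which may be far lower. If possible, confirm that the fusion still lowers a second target.

4. Use normalized regulator bands to find the retained effect, R = (EV − NES)/(EV − WT).

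5. Measure the regulator's mRNA in all three lines. Repression that appears with WT and disappears with the fusion shows that the functions have been separated.

Interpretation: R close to zero means that the effect needs nuclear parkin, favoring repression. Middle values suggest either two mechanisms or incomplete export. R close to or above one indicates that a cytoplasmic route, probably degradation, is enough. If WT also lowers the mRNA, suspect dual control. Extra cytoplasmic parkin can accelerate degradation, so R does not apportion the WT effect.

Confirmation: For transcription, test promoter occupancy and a reporter with the binding site removed. For degradation, use co-immunoprecipitation and then measure ubiquitination or half-life.

Limits: Export cannot separate the activities if the regulator is degraded in the nucleus, and tagging may itself change ligase activity. Evidence for the approach is slim and comes from human tumor cells, so verify the localization and mRNA behavior in myoblasts before relying on R.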